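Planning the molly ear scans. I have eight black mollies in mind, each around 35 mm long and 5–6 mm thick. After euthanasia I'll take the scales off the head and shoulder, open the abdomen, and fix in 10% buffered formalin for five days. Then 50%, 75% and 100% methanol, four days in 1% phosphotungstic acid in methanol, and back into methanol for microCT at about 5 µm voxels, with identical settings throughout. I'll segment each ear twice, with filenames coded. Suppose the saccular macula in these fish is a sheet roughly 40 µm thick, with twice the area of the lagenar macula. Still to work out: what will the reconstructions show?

Phosphotungstic acid is a large, slow molecule, so I first wondered whether it would reach the ears in four days. Your fish are only about 3 mm from surface to midline, the ears lie shallower than that, and you're removing the scales and opening the body. An unstained core in the trunk wouldn't matter, because the stain would have to stall within roughly the outer 2 mm of the head to miss the maculae. That seems unlikely with a generous bath, and the first scan will show it.

The stain is also an acid, and otoliths are calcium carbonate. However, five days in buffered formalin should spare them, and the acid is then supplied at only a few millimolar in methanol, where carbonate dissolves much less readily than in water. Some surface etching is possible, which would matter for fine otolith measurements, but it wouldn't remove the fixed epithelia.

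Methanol also extracts lipid and shrinks tissue, plausibly by roughly 10–20% in length. That leaves a 40 µm sheet six or seven voxels thick. Both maculae should shrink similarly, and erasing a twofold area difference would take about 30% more linear shrinkage in the saccular one, which is implausible.

Your reconstructions should therefore show both maculae as distinct, bright, curved sheets beside their dense otoliths, with the saccular macula about twice the area of the lagenar. Absolute dimensions will run somewhat small, the thin margins will be the least certain part to segment, and individual hair cells won't be resolved. I'd proceed as planned.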